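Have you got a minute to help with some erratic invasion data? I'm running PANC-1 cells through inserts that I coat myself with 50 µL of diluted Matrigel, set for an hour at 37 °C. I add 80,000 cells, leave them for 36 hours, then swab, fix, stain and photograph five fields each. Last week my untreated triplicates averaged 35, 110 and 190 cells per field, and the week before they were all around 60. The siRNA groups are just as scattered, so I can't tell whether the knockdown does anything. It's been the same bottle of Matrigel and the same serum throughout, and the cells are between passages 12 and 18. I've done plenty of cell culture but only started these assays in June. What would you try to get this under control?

I'd look at the coating first. A fivefold spread within triplicates usually means uneven gel, and 50 µL can easily leave a thin centre or bare patches. Thaw Matrigel on ice overnight, make single-use aliquots, and prepare one dilution for all inserts using cold medium and chilled tips. Try 100 µL at about 0.3 mg/mL, pipetted centrally without bubbles, and let it set level for two hours without drying. Keep that recipe fixed, as your baseline may shift.

Next comes seeding, because PANC-1 cells clump and settle quickly. Check that you have single cells, remix before every insert, and look for bubbles trapped under the membrane. Counting can also add scatter, so swab twice with damp swabs and photograph the same five positions, or the whole membrane at low power.

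To separate these, run four coated and four uncoated inserts from one untreated suspension, stopping the uncoated ones earlier if they get crowded. Scatter only in the coated set implicates the gel, while scatter in both points to seeding or counting. Look over last week's membranes too, since dense patches suggest gaps in the coating.

Resume the siRNA work once replicates agree within about 20%. If the coating still varies, precoated inserts are worth the money.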